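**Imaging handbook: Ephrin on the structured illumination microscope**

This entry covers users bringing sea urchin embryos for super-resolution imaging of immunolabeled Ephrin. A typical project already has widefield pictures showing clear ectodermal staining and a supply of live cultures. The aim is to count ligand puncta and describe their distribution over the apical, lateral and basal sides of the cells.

Fix for 20 minutes in PEM-buffered formaldehyde. Methanol and routine formaldehyde leave plausible staining but remove the basal cytonemes holding most Ephrin signal, which extra resolution cannot recover.

1. Aspirate the seawater, because its calcium uses up EGTA.
2. Add at least 20 volumes of fresh 4% formaldehyde in PEM (100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂, pH 6.8), which probably steadies the cytoskeleton during crosslinking.
3. After 20 minutes, rinse gently in PBS, since the projections are fragile.
4. Confirm their survival in phalloidin-stained spares, as these amounts may need adjusting.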